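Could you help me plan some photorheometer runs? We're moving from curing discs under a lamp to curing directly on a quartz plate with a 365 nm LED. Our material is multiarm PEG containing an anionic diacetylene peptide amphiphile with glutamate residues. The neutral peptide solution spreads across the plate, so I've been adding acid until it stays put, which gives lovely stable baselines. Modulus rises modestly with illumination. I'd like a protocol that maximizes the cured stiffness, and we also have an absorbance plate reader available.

Revisit the acid before adjusting the LED. It makes loading easier, but removing glutamate charge can reduce polymerization. The probable cause is that diacetylenes react only in a certain alignment, which a firmer assembly may lack. Your runny solution may already contain better-packed fibers.

First, use the plate reader to choose the pH. Make a fresh solution at pH 7 with no added salt, plus others at 5 and 9, each around 5 mM. Add analogues carrying more or fewer charged residues if you own any. Illuminate equal volumes with your LED and read spectra at cumulative exposures spanning 30 seconds to an hour. Compare the integrated signal between 400 and 700 nm, and look for a high A640/A530 as evidence of ordered blue product. These compare samples without telling you absolute conversion. Repeat at finer pH spacing near the best, however fluid it is.

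Second, let PEG hold the sample in place. Match all solutions to that pH, and mix 50 mM amphiphile with 10% multiarm PEG as final concentrations. Add the cross-linker last, load, and wait for the matrix to set. Try a positively charged linker, which can raise stiffness severalfold with anionic fibers at a small cost in reaction speed. Cover the exposed sample with mineral oil before illuminating.

Third, follow the cure at 0.1% strain and 1 Hz. Give every sample the time your slowest one needs to plateau. An intense source may take about 45 minutes, but yours could differ. Compare final and dark moduli, and run a nonpolymerizing control to reveal stiffening from drying or continued PEG setting.

Finally, test cured gels in their intended environment. A day in buffered saline may leave only around a quarter of the stiffness.

I suggest pH 7 on slim evidence, so follow your own absorbance results, and repeat the screen after any change of light source, salts or sequence.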